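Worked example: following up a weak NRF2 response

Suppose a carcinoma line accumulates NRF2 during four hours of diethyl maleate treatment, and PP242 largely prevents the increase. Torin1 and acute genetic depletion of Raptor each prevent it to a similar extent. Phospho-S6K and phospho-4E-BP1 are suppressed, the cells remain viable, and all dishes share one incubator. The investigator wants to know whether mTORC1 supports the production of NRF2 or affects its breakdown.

The investigator can proceed directly to the mechanism. Doubt about the target arises when PP242 supplies the only evidence, since in HEK293T cells it can abolish induction that other forms of mTOR inhibition preserve. That probably off-target behavior is thinly documented and varies among laboratories, so each system must be judged on its own data. Here, a distinct inhibitor and loss of an essential mTORC1 subunit already reproduce the effect, making mTORC1 involvement the reasonable reading.

To locate the step, block NRF2 degradation with 10 μM MG-132 or 2 μM MLN4924 for three to four hours, with and without the mTOR inhibitor. Include corresponding dishes without the degradation blocker, and hold oxygen constant. Normalize NRF2 to a loading control, subtract the corresponding baseline, and compare the two increases directly across independent replicates.

With destruction halted, accumulation mainly reflects production. A smaller increase under mTOR inhibition is therefore consistent with reduced synthesis. A normal increase argues against that explanation and directs attention to how diethyl maleate stabilizes the protein.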